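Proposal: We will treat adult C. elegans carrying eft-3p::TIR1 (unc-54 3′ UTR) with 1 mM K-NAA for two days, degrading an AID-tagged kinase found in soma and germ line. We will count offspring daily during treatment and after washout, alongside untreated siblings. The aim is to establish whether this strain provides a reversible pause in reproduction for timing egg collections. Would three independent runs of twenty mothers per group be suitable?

Review: A supposedly tissue-restricted tool acting on a widespread protein makes me pause, because such tools can reach cells outside their advertised range, whose effects are then misassigned. This driver can deplete germline targets, probably through weak TIR1 expression there. Reports are mixed, so anyone claiming somatic action should check germ-cell protein and compare germline-only with single-tissue depletion.

That error needs a claim about location, however, and you make none. The kinase may well disappear from germ cells, but your counts will show whether reproduction stops and restarts either way.

Proceed with this driver and the three runs. House mothers singly, transfer them daily, and treat each run as a replicate. Report how completely offspring production stops and how soon it resumes.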